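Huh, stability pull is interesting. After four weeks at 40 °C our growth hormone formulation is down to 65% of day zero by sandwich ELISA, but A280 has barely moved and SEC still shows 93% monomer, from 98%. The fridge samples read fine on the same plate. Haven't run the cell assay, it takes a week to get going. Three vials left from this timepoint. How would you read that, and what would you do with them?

Most likely the protein is still there and mostly monomeric, but chemically changed so that one antibody binds it less well. Growth hormone readily deamidates and oxidizes at 40 °C, and neither A280 nor SEC would show that. Five points of monomer loss can't explain a 35% drop, provided total SEC peak area has held. Potency may be fine, since these variants often retain activity.

I'd use one vial for analysis alongside a fridge control. Run ion exchange or icIEF for deamidation, reversed phase for oxidation, and reduced and nonreduced gels for clips held together by disulfides. Send some for LC-MS peptide mapping to locate the changes. Also repeat the ELISA as a dilution series, ideally with a second antibody pair. Normal recovery with that pair would point strongly to epitope damage.

Start the cells now and assign the second vial to potency, because that decides whether you've lost activity or just recognition. Keep the third in reserve. Take all three out of 40 °C and hold them at 2 to 8 °C, freezing only if you know the formulation tolerates it.

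If deamidation dominates, revisit pH, with around 6 as a starting point. For oxidation, look at polysorbate peroxides and try adding methionine.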